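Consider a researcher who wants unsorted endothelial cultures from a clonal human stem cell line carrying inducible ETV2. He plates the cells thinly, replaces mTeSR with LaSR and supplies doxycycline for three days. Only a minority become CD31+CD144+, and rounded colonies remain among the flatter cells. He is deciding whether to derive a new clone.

Question 1: What should he examine before replacing the clone?

He should examine the base medium, which strongly affects purity despite forced ETV2. LaSR suits differentiation through mesoderm, yet here it can perform far worse than mTeSR, while plain DMEM/F12 tends to beat both. Insulin reduces purity, but cannot explain everything because LaSR and mTeSR both contain it.

Question 2: How should he run the next attempt?

He should establish a nearly confluent layer by plating 100,000–300,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. The following day, he begins three days in DMEM/F12 supplemented solely with 1 µg/mL doxycycline. Counts will drop. He restores them afterward on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Question 3: How certain is an improvement?

The evidence covers few lines, and findings elsewhere are mixed. He should test both media at three densities within that range, recording day 3 purity and yield. If purity stays low throughout, transgene silencing deserves investigation.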